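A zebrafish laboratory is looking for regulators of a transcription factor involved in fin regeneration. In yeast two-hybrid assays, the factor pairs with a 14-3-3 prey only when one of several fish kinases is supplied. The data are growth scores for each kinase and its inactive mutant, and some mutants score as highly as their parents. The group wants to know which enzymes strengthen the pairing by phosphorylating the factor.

Start from what produces a colony. Let P be the association caused by bait phosphorylation, and B the association caused by a kinase contacting both partners. In a simple model, yeast grow when the sum exceeds a threshold T.

Active kinase gives growth if B + P > T. Dead kinase, assuming it retains its contacts, gives growth if B > T. Whenever B exceeds T, both strains grow whether P is zero or large. Discarding such hits can therefore lose real regulators, and their phosphorylation status must remain undetermined.

Resolving P requires graded measurements. Express the factor in mammalian cells with active kinase, dead kinase or vector, confirm similar expression, and calculate two ratios:

F = phosphoprotein stain / total protein stain, for immunoprecipitated bait.

R = bait bound to immobilized recombinant prey / input bait.

The dead kinase controls for noncatalytic effects, and vector supplies the baseline. Hence a candidate advances when its active form lifts both F and R above both controls by more than replicate scatter. An unchanged F means only "not detected", because other phosphates can obscure one site.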